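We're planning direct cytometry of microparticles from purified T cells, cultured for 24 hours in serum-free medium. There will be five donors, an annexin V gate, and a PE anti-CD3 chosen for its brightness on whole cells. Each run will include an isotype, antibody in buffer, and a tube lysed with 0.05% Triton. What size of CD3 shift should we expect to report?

Consider what each of your controls takes away. One exchanges the probe, one omits the specimen, and one destroys it, but none removes just the target. Any signal that comes from a particular probe clinging to an intact specimen passes all three tests, exactly as true recognition would.

You may therefore see something like twice the isotype fluorescence, absent from buffer, abolished by Triton and similar in every donor, without having shown CD3 at all. That figure is no cutoff, and I can't predict your clone's background. The error runs towards a false positive, however well the parent cells stain.

Anti-CD3 can light up microparticles that have no CD3, so the shift worth reporting is the one over such particles. Culture B cells and monocytes, confirm that they are CD3-negative, and harvest their microparticles by your T cell procedure. Stain equal amounts with the same filtered antibody at the same titrated concentration, examining annexin V-positive and negative events separately. Report the T cell excess only if it is consistently larger than the variation among negative preparations. Otherwise write "no specific staining detected", which leaves open that CD3 is present below your detection limit.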